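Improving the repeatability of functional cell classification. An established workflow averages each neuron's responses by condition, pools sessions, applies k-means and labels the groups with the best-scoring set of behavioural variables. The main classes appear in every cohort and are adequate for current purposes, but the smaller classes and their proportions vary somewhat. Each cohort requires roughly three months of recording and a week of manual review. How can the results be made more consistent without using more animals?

Stop reclustering each cohort. Build one reference classification from the cohorts you already have, freeze it, and assign new neurons to it. K-means tends to split large groups and absorb small ones, so refitting probably causes much of the variation.

1. Check each neuron's reliability by correlating its condition averages from odd and even trials. Set one inclusion threshold and one normalisation for all cohorts.
2. Cluster the pooled data about 200 times, resampling animals and sessions, with 50 initialisations each. Keep classes that recur, using a mean Jaccard overlap of about 0.75 as a guide, and merge or flag the rest.
3. Label the classes once, checking them by cross-validated regression, because correlated behavioural variables can swap places on tiny score differences.
4. Assign neurons to the nearest reference centroid, leaving poor or ambiguous matches unclassified. Review only those and a small random sample, which should shorten the week of checking.
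5. Report proportions with intervals bootstrapped over animals. A 5% class among 200 neurons varies by about three percentage points either way from sampling alone.

Test this by holding out each existing cohort in turn. If proportions still vary beyond sampling error, compare recording locations and behaviour. If the small classes never stabilise, keep the main ones and describe the remainder by their regression weights.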